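A knockdown is meant to reveal what an enzyme does by taking it away. The liver cancer line HepG2, however, has almost no messenger RNA for the usually widespread enzyme NSD1. Targeting it there probably yields only noise and side effects, which can pass for the enzyme's functions.

A repaired virus is meant to show what one mutation does by reversing it. Yet mutant and repaired stocks can pick up other changes during purification and passage, and these may create or conceal a difference. In both cases, an unexamined property of the stock is credited to the experiment.

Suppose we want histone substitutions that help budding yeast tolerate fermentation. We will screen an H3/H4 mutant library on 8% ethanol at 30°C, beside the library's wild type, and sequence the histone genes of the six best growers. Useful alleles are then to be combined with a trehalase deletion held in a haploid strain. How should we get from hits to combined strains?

Each hit is a single stock, known at one locus and assumed normal elsewhere. Whatever else it carries will act in every repeat. Its haploidy is taken on trust, like NSD1 expression, and its match to the wild type is as unproven as that of the two viruses. We might therefore pursue tolerance that owes nothing to the histone.

Strains from these libraries may have become diploid while keeping their markers and mating normally. Crossed to a haploid, they give triploids whose dead spores could make us abandon a sound combination. Even strong phenotypes can vanish or worsen on rebuilding, for reasons still unresolved.

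Before crossing any hit, measure its DNA content by flow cytometry beside known haploids and diploids. Integrate each allele at one H3-H4 locus of a fresh haploid, confirm it by flanking PCR and sequencing, and cross in the deletion of the second locus. Build the wild type identically, check ploidy, and test several independent isolates with and without ethanol. Add the trehalase deletion where tolerance recurs and segregates with the allele.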